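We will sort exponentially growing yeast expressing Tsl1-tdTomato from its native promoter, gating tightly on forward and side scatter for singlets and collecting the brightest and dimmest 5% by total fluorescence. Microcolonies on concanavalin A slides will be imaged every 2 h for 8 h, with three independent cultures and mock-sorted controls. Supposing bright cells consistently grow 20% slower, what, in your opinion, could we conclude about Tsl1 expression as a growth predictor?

Let's begin with what sorting assumes. It grew up around blood cells, which are separate, roughly round and fairly uniform within a scatter gate, so total fluorescence is a reasonable measure of expression. Yeast are also compact suspension cells, but they bud, and mothers are larger than daughters. We should therefore ask whether our bright fraction is simply the big cells.

For that to explain the result, size differences remaining inside the gate would have to account for most of the brightness gap and also produce a 20% growth difference. Scatter is an imperfect measure of volume, but tight gating removes much of the size and budding variation, while Tsl1 is stress responsive and varies considerably between cells. We also measure growth as the slope of log area, so starting larger does not itself lower the rate. Some residual size contribution is plausible, but it is unlikely to dominate, and our first images let us compare cells of matched area at no extra cost.

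We also rely on fluorescence tracking protein. Since tdTomato takes time to mature, and stable proteins are diluted by growth, cells that were already slow will tend to look brighter. That could contribute to the association, and it limits what we can say about promoter activity. It doesn't undo the prediction, because we measured brightness first and growth afterwards.

So we can conclude that Tsl1-tdTomato level predicts subsequent growth under these conditions, with the brightest 5% growing about 20% more slowly than the dimmest, assuming the mock-sorted cells grow normally. High Tsl1 marks a slower-growing state that persists long enough to show in microcolonies. We haven't shown that Tsl1 causes the slowing, or how accurately it predicts individual cells in the middle of the distribution.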